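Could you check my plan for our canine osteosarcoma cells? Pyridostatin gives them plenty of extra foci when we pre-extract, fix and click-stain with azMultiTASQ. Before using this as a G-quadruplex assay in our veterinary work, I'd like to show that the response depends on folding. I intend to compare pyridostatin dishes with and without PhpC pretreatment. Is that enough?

Give each treatment its own baseline: pair pyridostatin (L) with vehicle (V), and the combination (PL) with PhpC alone (P). With your stain, PhpC itself can add foci, especially in the cytoplasm, where counts may climb severalfold. PL could therefore match L despite real suppression.

Calculate (PL/P)/(L/V) per compartment and independent experiment. Look for values below one, with L/V clearly above one, PL − P smaller than L − V, and unsaturated counts. Evidence for the rise is limited, so check P/V in your dog cells.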